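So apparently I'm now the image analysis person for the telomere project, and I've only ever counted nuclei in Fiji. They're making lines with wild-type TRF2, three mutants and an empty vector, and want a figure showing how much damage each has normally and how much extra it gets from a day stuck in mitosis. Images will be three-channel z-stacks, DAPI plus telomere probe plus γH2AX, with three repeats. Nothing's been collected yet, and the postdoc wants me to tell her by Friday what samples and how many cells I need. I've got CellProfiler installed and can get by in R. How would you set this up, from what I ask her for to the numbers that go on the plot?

Ask for 45 samples: five lines, three conditions and three independent repeats, with 50 cells each. Pilot wild-type and vector first.

- For normal damage, request untreated interphase cells, with TRF2 knockdown as a positive control.
- For the mitotic baseline, request 30 to 60 minutes of colcemid. Arrest normally takes about four hours to damage telomeres, but some TRF2 mutants seem to start early, so this can't replace interphase.
- For arrest, have her shake off cells after that same pulse and hold them in colcemid for 24 hours, so the duration is known. Check survival and comparable TRF2 expression. Excess TRF2 suppresses arrest damage, so add parental cells if the vector line is TRF2-depleted.
- Request cytospins (coverslips for interphase) imaged at 63x or 100x, with 0.2 to 0.3 µm steps, fixed unsaturated settings, coded filenames, and single-stain and no-primary controls.
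- In CellProfiler, outline each spread or nucleus from DAPI, find spots with IdentifyPrimaryObjects, and use RelateObjects to count γH2AX-positive telomeres per cell. Maximum projections suit flat spreads, but nuclei and rounded cells need 3D analysis.
- Check 20 cells by eye, then lock the settings. Rotate one channel 90 degrees within each cell to estimate chance overlap.

In R, average each sample. Plot three panels: interphase, mitotic baseline, and arrested minus baseline, showing three repeat points and their mean. Don't subtract nuclei from spreads, since detection differs. If a mutant exceeds wild-type at baseline but not in interphase, its mitotic damage probably starts early and the subtraction understates it. Your n is three. Fit lm(extra ~ line + replicate), with replicate as a factor and Dunnett comparisons against wild-type, and do the same for the other panels.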